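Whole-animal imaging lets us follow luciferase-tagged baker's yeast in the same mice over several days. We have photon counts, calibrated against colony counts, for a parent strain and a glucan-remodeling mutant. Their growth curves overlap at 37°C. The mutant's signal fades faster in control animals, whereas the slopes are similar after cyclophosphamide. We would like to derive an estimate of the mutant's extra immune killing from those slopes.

Growth was matched only at 37°C, yet mice approach 38°C nightly and cyclophosphamide can cool them by around 1°C.

Each slope of natural-log burden equals growth, g(T), minus removal, k. Subtracting mutant from parent gives:

Slope gap = [g_parent(T) − g_mutant(T)] + [k_mutant − k_parent].

The gap measures extra killing only if the first bracket is zero at actual body temperatures. For a mutant that fails at 38°C, cooling shrinks the first bracket just as immunosuppression shrinks the second. Slopes alone cannot separate them.

We must therefore measure g(T). Grow parent, mutant and complemented strains at probe-verified 36, 37, 38 and 39°C, in broth and on agar, in at least three runs. Look for a falling mutant-to-parent rate ratio that complementation corrects.

We must also measure T, by recording core temperature day and night in both groups.

Finally, equalize T by warming treated mice to control values. A gap that reopens supports a thermal cause. One that stays closed supports immunity or another drug effect. Thermal rescue has little direct evidence behind it, so this check matters.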